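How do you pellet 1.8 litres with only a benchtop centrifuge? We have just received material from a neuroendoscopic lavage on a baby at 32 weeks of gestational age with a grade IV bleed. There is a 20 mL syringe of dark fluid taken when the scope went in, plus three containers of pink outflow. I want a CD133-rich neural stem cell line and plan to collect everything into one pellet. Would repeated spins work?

You only need to spin the syringe. Confirm that it was filled before irrigation began, centrifuge it at 370 × g for 10 minutes, and plate that pellet by itself, red cells included. Undiluted fluid usually grows into a mostly CD133-positive culture by passage 3, whereas outflow ends up nearer a quarter positive. Adding your containers would therefore probably make the line less pure. Experience with this material is limited, so if you want a check and a reserve, grow some outflow separately and stain both at the same passage.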